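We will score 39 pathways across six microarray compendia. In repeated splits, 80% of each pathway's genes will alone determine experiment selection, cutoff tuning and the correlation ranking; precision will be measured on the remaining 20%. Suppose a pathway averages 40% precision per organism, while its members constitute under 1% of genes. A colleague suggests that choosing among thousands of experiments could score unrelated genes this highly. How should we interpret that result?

Searching thousands of experiments can certainly find conditions in which an arbitrary gene set appears correlated. The question is whether that chance agreement can reach the genes being scored. Here, experiment selection, cutoff tuning and ranking all use only the 80% training portion. If the pathway's genes were unrelated, experiments chosen to flatter that portion would give the withheld 20% no advantage over the rest of the genome. Overfitting would inflate the training fit, while held-out precision would stay near the background rate of under 1%. Reaching 40% requires more than fortyfold enrichment, and selection has no route to supply it. Overlap between repeated splits does not change this, because each split is fitted afresh.

A second possibility is that withheld genes resemble training genes for a technical reason, such as close paralogues cross-hybridizing on the arrays. That could carry information across the split, but it would have to account for a large share of the recovered genes across the compendia. It is plausible for a pathway dominated by one highly similar gene family, and nothing given suggests that here.

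The result should therefore be read as real predictive coexpression: experiments selected using some pathway members recover other members far above chance. At the chosen cutoff, about two in five evaluated predictions are withheld pathway genes. This does not establish direct regulation or show what fraction of the pathway is recovered, but the colleague's objection does not explain the score.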